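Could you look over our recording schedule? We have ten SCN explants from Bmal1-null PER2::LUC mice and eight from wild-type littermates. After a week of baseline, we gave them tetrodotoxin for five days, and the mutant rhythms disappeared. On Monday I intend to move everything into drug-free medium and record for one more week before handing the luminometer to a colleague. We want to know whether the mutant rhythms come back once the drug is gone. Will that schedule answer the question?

Yes, your schedule is suitable. The treatments that call for more time are the cAMP pathway inhibitors MDL-12,330A and H-89. After days in either, Bmal1-null slices usually remain arrhythmic until a second medium change, even though wild-type slices restart at once. You used tetrodotoxin, from which both genotypes recover immediately, so one washout is enough.

On Monday, lift each insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal the dishes and record at 36 °C for the week you have planned. Handle both genotypes, and any vehicle controls, identically.

For the analysis, subtract baseline drift and look for repeated peaks, since a single peak may just be a response to fresh medium. Compare each slice's peak-to-peak intervals with those from its own baseline week. Mutant intervals average roughly 18 hours and vary by several hours, so do not require a steady 24-hour cycle. Report the fraction recovering in each genotype, and then hand over the instrument.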